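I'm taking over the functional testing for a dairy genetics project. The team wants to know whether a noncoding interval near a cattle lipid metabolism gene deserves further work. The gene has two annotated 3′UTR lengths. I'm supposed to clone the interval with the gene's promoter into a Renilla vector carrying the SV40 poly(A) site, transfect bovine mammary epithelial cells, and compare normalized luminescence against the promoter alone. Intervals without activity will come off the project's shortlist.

The costly mistake would be removing a working enhancer, and the vector's ending could lead me into it. In human MCF7 cells, with the PTEN and NUDT21 promoters, enhancers can raise output from a weak proximal poly(A) site while SV40 output doesn't move or goes down. I can't assume this extends to cattle, but my gene also has alternative 3′UTRs, so I should look.

The essential change is to make four constructs, all with the bovine promoter. Two will end in SV40, with and without the interval. The other two will end in the gene's proximal site with about 100 bp of its surroundings, leaving none of the SV40 site behind. I'm choosing the proximal site because other sites respond inconsistently.

I'll start from the MCF7 conditions: 24-well plates, equimolar reporters at 400 ng per well for 5,000 bp, 100 ng of firefly control, and a reading at 24 hours. For each ending, fold change is Renilla/firefly with the interval divided by Renilla/firefly without it. I'll report both, then divide proximal by SV40. Responsive human combinations come out at about two to five. If mine is within replicate scatter of one, SV40 is good enough in these conditions.

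A higher ratio would tell me SV40 is hiding something. Better processing would be my leading guess, but before claiming it I'd check stability by actinomycin D chase, the start site by 5′ RACE, and read-through by qPCR, using linearized plasmid, DNase-treated RNA and random hexamers. Even that wouldn't separate action on cleavage from action on elongation or termination, which is unresolved for PTEN too.

Whatever the plates say, I'll perturb the interval in the genome and measure isoforms and total mRNA, both at rest and after a stimulus relevant to this gene. At PTEN, losing one enhancer copy barely affects resting cells yet blocks the acid-induced switch to the short isoform. The interval stays on the shortlist until both experiments are finished.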